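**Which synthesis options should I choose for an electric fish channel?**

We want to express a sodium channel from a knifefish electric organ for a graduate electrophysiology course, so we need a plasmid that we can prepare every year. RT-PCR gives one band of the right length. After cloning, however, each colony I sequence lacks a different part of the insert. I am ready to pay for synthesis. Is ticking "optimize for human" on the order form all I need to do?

**Best answer**

Design the gene yourself so that its DNA differs as much as possible from the fish sequence while encoding exactly the same protein. Your clones point to deletion in E. coli, and a channel gene that does this can keep doing it after standard optimization. The supplier's software aims at expression and may retain or create repeats or cryptic bacterial promoters, although the actual cause is uncertain.

1. Sequence the RT-PCR product directly. A reference taken from a bacterial clone may already be corrupted.
2. For every amino acid, choose the synonymous codon that differs from the native one at the most positions. This step matters most. If any synthetic version has already failed, settle ties by moving away from it.
3. Edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons, using synonymous changes only.
4. Calculate identity as matching bases divided by coding length. There is no known safe cutoff, so take the lowest practical value. Translate the design to confirm that the protein is unchanged.
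5. Tell the supplier to switch automatic optimization off, or it may overwrite your choices.
6. Digest and fully sequence each batch intended for transfection, and confirm that the plasmid remains intact after regrowth.
7. Record from transfected and mock-transfected cells. A stable gene can still express weakly, so small currents alone do not show that it has rearranged.

If you end up with a conventionally optimized copy anyway, screen extra colonies at 30 °C in a strain for unstable DNA while preparing the redesign. Move to resynthesis if independent clones keep changing.

The support for this strategy is qualitative and comes from poison frog NaV1.4, so your regrowth check is the real test for knifefish. Many sodium channels need no such treatment, and recoding would be unsuitable for teaching native codon usage or RNA regulation.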